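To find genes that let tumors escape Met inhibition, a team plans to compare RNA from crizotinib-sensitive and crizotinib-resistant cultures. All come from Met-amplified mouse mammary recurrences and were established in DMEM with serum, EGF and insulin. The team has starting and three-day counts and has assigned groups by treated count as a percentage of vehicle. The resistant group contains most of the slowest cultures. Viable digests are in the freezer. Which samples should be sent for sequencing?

**1. Can the present groups support a search for resistance genes?**

They cannot yet. Cells with amplified Met may still rely on its ligand, HGF, and the listed supplements may not stand in for what the stroma provided. A culture stalled in this way gives similar counts with and without drug and lands in the resistant group. Sequencing could then return markers of quiescence, or of non-amplified cells that took over. Calculate vehicle doublings as log2(final count/starting count), and withdraw any resistant label whose control barely grew.

**2. How should the team obtain labels it can trust?**

The essential change is to provide HGF from the moment of plating. Thaw the digests into inducer-free DMEM containing 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF, 5 µg/mL insulin and 250 ng/mL HGF. Carry a smaller portion without HGF.

Check early passages against the original tumor by Met qPCR, normalizing to a reference gene and normal tissue. Bank the cells, then titrate HGF down as far as growth and amplification allow.

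Give each line, and a non-amplified control, three days of vehicle, HGF, 500 nM crizotinib, or HGF and crizotinib together. Judge the drug by doublings lost at a fixed HGF level. Verify that HGF increases phospho-Met and crizotinib suppresses it.

**3. Which cultures then belong in each sequencing group?**

Sensitive cultures grow and lose that growth under drug, whether or not they need HGF. Resistant candidates retain the amplification and keep dividing while phospho-Met is suppressed. Cultures that grow in neither medium remain unclassified. Collect RNA under matched conditions so that medium is not confounded with group.

HGF dependence has little direct evidence behind it, and results conflict between laboratories, so verify it line by line. HGF can also weaken the drug response of ligand-independent cells, so inspect both comparisons before assigning any sample.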